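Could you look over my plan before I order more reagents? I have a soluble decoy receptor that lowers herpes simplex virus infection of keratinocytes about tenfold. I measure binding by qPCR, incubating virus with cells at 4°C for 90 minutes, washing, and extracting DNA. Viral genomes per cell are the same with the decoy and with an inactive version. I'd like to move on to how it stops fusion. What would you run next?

Repeat the binding measurement at 37°C first. Your chilled cells may mainly report virus caught on heparan sulfate, whatever instrument reads them. A decoy could spare that contact yet cost you half the virus that warm cells keep.

1. Incubate virus with buffer, decoy or inactive protein for two hours at 37°C. Divide each mixture among cold binding, warm binding and infection wells.
2. Give warm cells the inoculum for 20 minutes, with no chilling. Exchange it for medium containing the same protein, then wash and harvest after another 100 minutes.
3. Skip protease stripping, because you need surface and internal genomes together. Decoy divided by control genomes per cell gives A.
4. Since qPCR cannot see penetration, image parallel wells using distinct capsid and envelope labels. The fraction of envelope-free capsids, decoy over control, gives P.

Low A points to unstable attachment, while low P justifies your fusion work. You may find both. The evidence for this temperature effect comes from one cytomegalovirus inhibitor, so add earlier harvests to check that missing genomes weren't simply degraded.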